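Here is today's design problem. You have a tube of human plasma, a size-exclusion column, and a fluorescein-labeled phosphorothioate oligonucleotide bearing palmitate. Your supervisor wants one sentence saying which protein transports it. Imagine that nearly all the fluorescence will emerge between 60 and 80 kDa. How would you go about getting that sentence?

Don't write "albumin" yet. Mouse plasma with no albumin whatsoever can give you that same peak. First list your suspects, including albumin, lipoproteins, transferrin and histidine-rich glycoprotein, and order them by binding-site concentration over Kd. Now compare intact plasma with plasma you have confirmed is albumin-free, keeping free-probe and lipid-free controls. Does the peak move, and does replacing albumin bring it back? That points to albumin. Does a bound peak remain? Then others can carry it too. Remove and replace each suspect, and let those results supply the name in your sentence.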